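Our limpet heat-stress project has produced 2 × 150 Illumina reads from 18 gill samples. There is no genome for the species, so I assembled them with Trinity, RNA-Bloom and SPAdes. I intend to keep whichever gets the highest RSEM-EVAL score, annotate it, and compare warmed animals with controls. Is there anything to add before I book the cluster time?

Your choice of score already leans toward Trinity or RNA-Bloom. RSEM-EVAL rewards completeness, and its size penalty lets much duplication and misassembly pass. TransRate prefers clean, lean assemblies, even fragmented ones, and might reverse the order. Labs have had mixed outcomes, so test this by running both with identical reads and a common 200-base contig minimum.

Then measure the trade-off directly. For full-length recovery, count complete BUSCOs and known mollusc proteins nearly spanned by a single contig, noting fragmented and missing BUSCOs too. For redundancy, compare duplicated BUSCOs and TransRate's uncovered-base fraction across the three.

Where the rankings conflict, drop anything plainly fragmented or incomplete and keep the leanest of the comparably complete assemblies. If only bloated ones survive, cluster them and confirm that duplication drops without losing complete genes, even if RSEM-EVAL worsens. Examine contigs hitting unrelated proteins for false joins.

This rule is sensible but has not been shown to improve expression estimates, so publish both scores with your reasoning.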